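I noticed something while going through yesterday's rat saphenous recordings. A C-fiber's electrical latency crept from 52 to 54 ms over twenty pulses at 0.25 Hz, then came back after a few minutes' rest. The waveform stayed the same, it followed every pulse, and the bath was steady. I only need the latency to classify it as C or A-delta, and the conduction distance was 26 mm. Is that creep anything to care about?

No, that is normal activity-dependent slowing, and your unit is clearly a C-fiber. Over 26 mm, 52 ms gives 0.50 m/s and 54 ms gives 0.48 m/s. The usual rat cutoffs lie between about 1 and 2 m/s, so the latency would have to halve before A-delta was even a possibility.

Unmyelinated axons conduct a little more slowly after each spike, largely because sodium channels accumulate in a slow inactivated state and take time to recover. A change of about 4% over twenty pulses at 0.25 Hz is ordinary. The constant waveform, reliable following and recovery with rest all fit a single healthy unit.

For routine classification, I'd do the following:

1. Use the first latency after a couple of minutes' rest, which here is 52 ms. Firing evoked by mechanical probing also slows conduction, so allow that rest after mapping the receptive field too.
2. Stimulate at a consistent strength, around 1.5 to 2 times threshold, because latency is less stable near threshold.
3. Measure from stimulus onset to the same point on each spike, and report your cutoff and bath temperature.

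Log this one as a C-fiber at 0.50 m/s. There is nothing to correct or repeat.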